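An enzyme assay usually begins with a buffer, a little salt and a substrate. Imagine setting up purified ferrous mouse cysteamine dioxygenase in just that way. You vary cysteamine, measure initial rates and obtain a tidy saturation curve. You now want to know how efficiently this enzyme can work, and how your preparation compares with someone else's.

Both answers depend on glycerol. At 55%, it lifts kcat/KM roughly sevenfold over plain buffer, apparently by helping cysteamine bind the ferrous iron through both its thiolate and its amine. Small amounts accomplish little, and the effect is specific: sucrose, PEG-200 and bovine serum albumin inhibit. So choose your glycerol concentration as deliberately as your pH. Because the evidence is sparse, check hypotaurine formation yourself in aerated reactions containing 0, 40 and 55%. Use the best, and compare preparations only at equal glycerol, including whatever comes from their storage buffers.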